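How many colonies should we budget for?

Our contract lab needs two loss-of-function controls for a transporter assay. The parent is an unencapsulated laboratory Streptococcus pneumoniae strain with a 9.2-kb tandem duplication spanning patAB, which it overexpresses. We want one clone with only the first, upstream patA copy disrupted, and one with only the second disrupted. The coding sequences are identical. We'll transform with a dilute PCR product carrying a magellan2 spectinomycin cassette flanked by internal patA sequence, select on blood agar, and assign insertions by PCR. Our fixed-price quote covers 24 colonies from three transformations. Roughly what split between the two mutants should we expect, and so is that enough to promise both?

We would normally treat this as a coin toss, since identical targets offer identical homology, and 24 fair tosses essentially never miss one side. But cassette replacement is predictable at a single-copy gene because each flank has only one place to pair, and the surrounding chromosome is stable. Our duplication provides neither condition.

If both flanks pair within one copy, we get a wanted mutant. If the left flank pairs in the first copy and the right in the second, the cassette replaces 9.2 kb and leaves one disrupted patA. Pneumococcal transformation readily makes deletions that size, and the product would pass for a first-copy insertion in an upstream PCR. Dilute DNA makes double insertions unlikely, but cannot prevent this single-molecule event. Mismatch repair should not favour either identical target.

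We also need the two mutants to be equally recoverable. The first copy retains its native upstream sequence, while the second sits behind a new junction that could be driving the overexpression. If so, the two insertions differ in transcription through the cassette and in how much efflux they remove. PatA is dispensable, so lethality is unlikely, but equal recovery is an assumption, and the second-copy mutant is the more exposed.

Collapse alone would be affordable: if each wanted class made up a quarter of colonies, we would miss one only about 0.2% of the time. With one class at 5%, however, we would miss it 29% of the time, and three transformations would share the same bias.

We should budget for an uneven split, with apparent first-copy insertions predominating and true second-copy mutants few or possibly absent. That skew is a plausible risk whose size we cannot confidently predict. Keep the 24 colonies, but quote them as a screen without promising both mutants. Accept clones only when copy-specific PCR shows both the intended insertion and the other patA copy intact.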